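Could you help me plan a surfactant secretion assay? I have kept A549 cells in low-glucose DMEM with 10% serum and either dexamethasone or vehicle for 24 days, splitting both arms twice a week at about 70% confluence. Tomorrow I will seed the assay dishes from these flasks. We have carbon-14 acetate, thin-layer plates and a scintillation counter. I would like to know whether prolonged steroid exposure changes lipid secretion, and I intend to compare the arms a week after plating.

Your schedule is fine. Several weeks of culture become a problem when A549 cells spend them in one dish without passage. They then secrete poorly, nearly stop making phosphatidylglycerol and begin dying, probably from crowding, even while appearing to mature. Yours have been split before confluence throughout, so the 24 days measure only steroid exposure. Run the ordinary treated-versus-vehicle comparison.

1. Seed about 200,000 cells per 90 mm dish, with replicate dishes for each arm and parallel wells at the same density that will stay unlabelled.
2. Continue dexamethasone or vehicle in your usual medium, feeding every two to four days. Match the solvent concentration between arms.
3. Five days after plating, change to serum-free medium containing the same treatments and 0.5 µCi/mL carbon-14 acetate. Give the parallel wells the same change without isotope.
4. After 48 hours, collect the medium, record its volume and spin out floating cells. Wash and scrape the monolayer, reserving a portion for a protein assay.
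5. Extract lipids from a known volume of medium and count them. Secretion equals lipid counts per millilitre, multiplied by total medium volume and divided by total cell protein.
6. Extract the cellular lipids, separate them by thin-layer chromatography and count the phosphatidylcholine and phosphatidylglycerol bands. Report total incorporation alongside percentages, since a lipid's share can grow while its labelling falls.
7. Count the cells in the parallel wells and stain them with annexin V and propidium iodide. This routine control lets you check the trend per cell and whether dying cells could be contributing membrane lipid.
8. Repeat with independently treated cultures, and report the steroid-to-vehicle ratio with a confidence interval.

If viability is similar, you can read a reproducible difference as an effect of prolonged treatment. There is no reason to shorten the exposure or restart your cultures.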